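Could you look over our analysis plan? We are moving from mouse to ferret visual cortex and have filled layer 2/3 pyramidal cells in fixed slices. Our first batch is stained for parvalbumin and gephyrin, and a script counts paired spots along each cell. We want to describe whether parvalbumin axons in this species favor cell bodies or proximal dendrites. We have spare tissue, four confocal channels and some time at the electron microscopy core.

A quick run of that script could understate the preference for cell bodies. In mouse neocortex, a gephyrin requirement loses something like a fifth to a third of somatic parvalbumin synapses and only around a tenth of dendritic ones. Evidence is sparse even in mice, so treat this as a warning and measure the losses in ferret yourself.

First, stain the spare tissue so your four channels show the fill, parvalbumin, VGAT and the GABA-A receptor α1 subunit. Check antibody specificity in ferret. Coverage by α1 also needs validating, and γ2 is worth trying if subunit composition varies across your cells.

Second, mark all parvalbumin boutons touching each neuron. Because some will belong to neighboring cells, accept only those that hold VGAT and appose a receptor punctum on your neuron's membrane. Begin by allowing up to 0.15 µm between edges in 3D. Choose brightness and size thresholds from background, then repeat with looser and stricter settings. If you later add gephyrin, let it describe accepted synapses without vetoing any.

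Third, offset the receptor channel and run the script again to estimate accidental pairings.

Fourth, spend your electron microscopy time on the step that matters most. In a correlated subset, identify parvalbumin synapses by ultrastructure, blind to the receptor signal, and ask what proportion the fluorescence rule found. Obtain one proportion for somata and another for dendrites, since pooling would hide the very imbalance you need to detect.

Fifth, subtract accidental pairings from each compartment's count and divide by its own proportion. Only then compare compartments.

Finally, show all contacts beside receptor-confirmed contacts for every cell and compartment. If the preference appears in just one tally, investigate marker coverage before calling it a feature of ferrets. Your first batch is still useful for describing the scaffold, though an undetectable signal may mean gephyrin is scarce rather than absent.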